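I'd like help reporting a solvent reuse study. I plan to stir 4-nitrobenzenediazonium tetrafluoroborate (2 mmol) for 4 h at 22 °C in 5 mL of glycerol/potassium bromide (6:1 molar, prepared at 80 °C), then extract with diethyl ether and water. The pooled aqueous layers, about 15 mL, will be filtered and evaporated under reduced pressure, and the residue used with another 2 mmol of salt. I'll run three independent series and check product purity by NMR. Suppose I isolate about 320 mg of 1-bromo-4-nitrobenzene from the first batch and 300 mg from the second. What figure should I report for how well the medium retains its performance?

Your medium is also the reagent, so the first question is whether bromide runs short. Assuming a density of roughly 1.4 g/mL, 5 mL contains about 10 mmol of KBr. The first batch incorporates about 1.6 mmol, leaving a little over 8 mmol before handling losses. The second batch therefore has about four equivalents instead of five. That could trim the yield slightly, but bromide would only approach exhaustion around the fifth or sixth batch.

Potassium tetrafluoroborate also forms, up to 2 mmol or 250 mg per batch. Your 15 mL of aqueous phase should dissolve only very roughly 100 mg, so filtration may remove a good share. What remains is a weakly nucleophilic spectator, at perhaps 1–2% of the medium's mass, and its anion already enters with the substrate. It is unlikely to matter over one reuse.

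Residual water could alter the medium more, since glycerol holds it stubbornly. Evaporating to a constant mass near the original, roughly 7 g, will rule out substantial dilution.

Against a theoretical 404 mg, your yields are 79% and 74%, provided the NMR shows clean product. Report about 94% of the initial yield retained after one reuse (300/320), alongside both yields, and state that no KBr was added. Calculate the ratio within each series and give the mean and spread, since a 20 mg drop could be ordinary isolation scatter. The figure applies to that one reuse, and a longer series would need bromide replenishment.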